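Can a cell be maturing without showing it? Leukaemia cells pushed to become granulocytes show few of the expected surface markers when given L-778,123, yet the right genes switch on. The drug probably interrupts delivery of the markers. Any readout with intermediate steps can fail while the process behind it continues.

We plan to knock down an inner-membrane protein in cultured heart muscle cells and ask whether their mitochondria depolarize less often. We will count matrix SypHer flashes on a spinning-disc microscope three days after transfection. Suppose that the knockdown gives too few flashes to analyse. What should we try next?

The count requires a second event to follow the first, so breaking that link would look like inactivity.

| Part | Leukaemia cells | Heart cells |
|---|---|---|
| Intervention | Drug | Knockdown |
| Process | Differentiation | Depolarization |
| Intermediate step | Marker delivery | Matrix pH rise |
| Bypass | Messenger RNA | Voltage dye |

Longer movies would preserve any undercount. Fibroblasts without the protein OPA1 can lose nearly all flashes and keep depolarizing, although findings vary between laboratories. In heart cells, this is a suspicion to test.

- Titrate the voltage dye TMRM, taking the 4–20 nM used in other cells as a guide.
- Record both probes together, at one frame per second or faster.
- Identify events in TMRM, then score SypHer rises starting within about one frame.
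- Confirm that roughly 90% or more of control events flash.
- Compare depolarization frequency and the flashing fraction separately.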